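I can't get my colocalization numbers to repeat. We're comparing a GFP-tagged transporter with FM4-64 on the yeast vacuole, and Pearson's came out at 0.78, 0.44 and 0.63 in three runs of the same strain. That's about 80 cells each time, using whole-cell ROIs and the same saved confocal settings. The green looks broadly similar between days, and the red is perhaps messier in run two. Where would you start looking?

I'd start with the FM4-64 labelling. Dye still in endosomes or at the plasma membrane lowers a whole-cell Pearson's even if your transporter hasn't moved, which would fit the messier red in run two.

These are the causes I'd consider, likeliest first:

1. Delivery to the vacuole varied. It depends on growth phase, temperature and chase time. Check whether run two's culture was overgrown, since cells nearing stationary phase can need about three hours of chase. Use cultures at OD600 0.5 to 0.8, pulse with 20 µM dye in YPD for 20 minutes at 30°C, wash twice, and chase for 60 to 90 minutes in warm medium with shaking. Keep your usual medium if it controls transporter localization.
2. The red signal was weaker. Noise pulls Pearson's down, and saved settings don't guarantee equal brightness. Use single-use dye aliquots and a fixed cell density, and avoid saturated pixels.
3. The cells or focal planes differed. Dead cells stain brightly throughout, and off-centre sections blur the rim. Exclude dead cells by a fixed rule, focus on the vacuole's equator, and image within ten minutes of mounting in synthetic medium.
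4. The channels were misaligned. A small shift matters on a thin ring, so switch channels by line to limit movement, and check registration with multicolour beads.

Your existing images should separate these. Take 20 cells per run, draw vacuole ROIs from transmitted light if you have it, and measure the fraction of background-subtracted red outside the vacuole. A higher fraction in run two points to delivery, clean but dim rings point to noise, and consistently offset rings point to alignment. Then image one culture after 30, 60, 90 and 120 minutes of chase, and adopt a time on the plateau.

If it still wanders, use Vph1-mCherry as the reference. I'd also consider reporting the fraction of GFP within a vacuole rim mask, which depends less on red intensity. Either way, stain any strains you compare side by side and treat each day as one replicate.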